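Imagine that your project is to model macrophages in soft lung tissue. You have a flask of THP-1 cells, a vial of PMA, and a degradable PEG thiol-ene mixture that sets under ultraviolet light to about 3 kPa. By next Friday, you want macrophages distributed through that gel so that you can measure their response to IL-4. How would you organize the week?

Cast on Monday, while the cells are still suspension monocytes. Then give the gels 200 nM PMA for 72 hours, wash at least twice, and add IL-4 in fresh medium. It is tempting to make the macrophages in a dish first, but tolerance of encapsulation depends on cell state. A cure that spares monocytes can kill differentiated cells, possibly through free radicals. Not every laboratory finds this, so stain your own gels for live and dead cells, and confirm macrophage markers before you trust the response.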